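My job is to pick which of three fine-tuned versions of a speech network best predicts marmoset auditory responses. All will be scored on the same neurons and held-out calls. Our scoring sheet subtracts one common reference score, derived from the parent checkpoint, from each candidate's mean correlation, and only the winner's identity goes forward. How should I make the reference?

An easier test set could favor one candidate, but they all face the same neurons and calls.

The quick option is to shuffle the parent's weights, and a control made by disruption may sit too low. Shuffling can lose stimulus information, probably by saturating units. If I were estimating what training contributes, that would inflate my answer, and I'd need a default-initialized network checked against a regression on its input.

For that error to matter, however, the reference has to survive into the final comparison. Here it cancels, because lowering it raises all three entries equally. I'll shuffle the parent once, score it with the same regression, subtract that value from each candidate, and pick the highest.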